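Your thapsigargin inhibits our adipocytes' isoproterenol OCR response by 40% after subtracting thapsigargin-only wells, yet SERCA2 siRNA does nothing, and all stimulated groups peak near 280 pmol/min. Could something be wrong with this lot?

The lot is probably fine. Since every stimulated group peaks near 280 pmol/min, the likeliest explanation is that thapsigargin raises resting OCR without changing the stimulated peak. Subtracting thapsigargin-only wells assumes the two effects add together, and creates apparent inhibition when they do not. For example, a rise from 130 to 280 is 150, while a rise from 190 to 280 is 90, or 40% less with an identical peak. That would also fit the negative siRNA result.

First, compare the raw traces for thapsigargin-only and vehicle-only wells. Then recalculate each response as peak minus that well's pre-drug baseline, since a post-drug baseline repeats the error. If you pretreated before the run, compare absolute peaks for now. If the 40% disappears, you have no evidence of SERCA dependence. Before ruling it out, work through these in order:

1. The cells may have reached their respiratory capacity. Inject titrated FCCP after isoproterenol. If OCR rises no further, repeat with an isoproterenol dose giving about half the maximal response, chosen from a 0.1 nM to 1 µM titration.

2. The measurement may be limited by oxygen supply. Inspect the oxygen level traces for deep depletion, curved slopes or incomplete recovery between cycles. If you see these, shorten the measurement, lengthen mixing or use fewer cells.

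3. The knockdown may be insufficient. Confirm SERCA2 protein loss at 72 to 96 hours, and remember that thapsigargin also inhibits the other SERCA isoforms.

For the next plate, run vehicle and thapsigargin, each with and without isoproterenol (submaximal if you found a ceiling), in both control and knockdown cells. Match the DMSO, take three baseline readings before injecting thapsigargin from port A, and report absolute OCR before the drug, after it and at the peak. A smaller total rise from the pre-drug baseline in healthy cells would support a real SERCA contribution, particularly if 10 to 30 µM cyclopiazonic acid reproduces it. Keep exposure before isoproterenol to about 15 to 30 minutes to limit ER stress, extending toward an hour if OCR is still climbing.

To check the lot directly, add 1 µM to cells loaded with a calcium indicator in calcium-free buffer. Active thapsigargin should produce a transient rise in cytosolic calcium. If it fails while another lot or cyclopiazonic acid works, send us the lot number and traces.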